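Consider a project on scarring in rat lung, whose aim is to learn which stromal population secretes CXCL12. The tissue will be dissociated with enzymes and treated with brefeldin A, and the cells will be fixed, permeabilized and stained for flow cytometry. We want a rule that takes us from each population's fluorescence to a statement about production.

Permeabilized fluorescence arises as internal signal plus surface signal plus background. Subtracting a control leaves the first two combined. Cold, intact cells give only surface signal plus background, so staining a split digest both ways, with one antibody and separate controls, exposes the surface term. That term dominates CXCL12 staining in CD34-low αSMA-low fibroblasts from digested B16-F10 mouse melanoma. Its importance in rat lung is unproven, so start with both stains. If it is negligible throughout, read the permeabilized stain normally. Wherever it dominates, report surface-associated CXCL12 and require transcript support before claiming production.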